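Can waiting longer make an experiment less informative? Some bacteria turn their broth brown using a precursor called homogentisate. It peaks as colour first appears, then nearly disappears while darkening continues, probably because it oxidises quickly. Analyse a deep brown culture and you may credit the wrong pigment pathway.

Yeast geneticists meet a similar difficulty when they hold cells partway through meiosis to collect paired chromosomes. Some mutants that make too few DNA breaks recover their pairing structure during a long hold, probably because breaks keep accumulating. In both cases, the process runs on and removes what the observer came to see.

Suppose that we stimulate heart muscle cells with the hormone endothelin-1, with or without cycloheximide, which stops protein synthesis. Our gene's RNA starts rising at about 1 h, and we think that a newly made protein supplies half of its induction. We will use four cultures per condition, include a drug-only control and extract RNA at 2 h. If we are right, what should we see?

The tempting answer is half the induction. But this plan also takes one look at a response long under way, and an early shortfall may have been made good by then. The shortfall is as perishable as the pigment precursor, and the drugged cells, like the waiting yeast, get time to recover. Their RNA can keep building up, probably because cycloheximide activates stress signals and prevents production of the repressors that end the response. We might see no inhibition, and abandon a correct idea.

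An unaffected 2 h reading does not show that a gene is "immediate early", meaning induced without new protein, even if the drug alone barely moves it. Collect untreated, hormone-only, drug-only and combined cultures at 1 h as well. If our idea holds, the loss should show there. Early inhibition of 20–80% marks the gene as probably "second phase", needing new protein for full induction, whatever happens afterwards.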